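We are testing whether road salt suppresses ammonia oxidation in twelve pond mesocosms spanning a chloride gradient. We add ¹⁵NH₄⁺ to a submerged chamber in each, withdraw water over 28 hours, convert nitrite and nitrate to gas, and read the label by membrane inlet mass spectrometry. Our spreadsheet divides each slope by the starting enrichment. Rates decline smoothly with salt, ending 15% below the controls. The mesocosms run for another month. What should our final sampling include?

Use it to find out whether salt changes oxidation or changes the labeling of the ammonium being oxidized. Regeneration lowers ammonium's ¹⁵N fraction, F, so your spreadsheet returns roughly the true rate × mean F / starting F. If turnover rises with chloride, that alone can produce a smooth dose response. The instrument cannot distinguish these explanations from product measurements, and neither can good replication or straight slopes.

1. Deploy two chambers per mesocosm. Give one ¹⁵NH₄⁺ plus unlabeled nitrite and the other ¹⁵NO₂⁻ plus unlabeled ammonium. Keep additions equal, for example 1 µM each if the water is nutrient-rich.

2. Sample at zero and three later times for concentrations and ¹⁵N fractions of nitrite and nitrate separately. Treat the nitrate aliquot with sulfamic acid to remove nitrite before conversion.

3. If you can, follow F in the ammonium-labeled chambers and divide their product slopes by its time average.

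4. For each interval Δt in the nitrite-labeled chambers, let f be nitrite's mean ¹⁵N fraction. Calculate nitrite oxidation as N = Δ[¹⁵NO₃⁻] / (f × Δt), then ammonia oxidation as Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N. This is your crucial cross-check because it does not depend on F.

5. Confirm that ¹⁵N leaving nitrite turns up in nitrate, since the equations allow no other nitrite sources or sinks. If ammonium is subsaturating or varies along the gradient, also compare first-order constants, calculated as rate divided by ammonium concentration.

6. Plot both estimates against chloride. A gap that changes with salt points to a treatment-dependent bias. Report suppression only if the decline holds in the corrected or nitrite-based rates.

Try one pair first, because the nitrite approach may be too insensitive if oxidation is very slow relative to the nitrite pool. In that case, following F becomes essential.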